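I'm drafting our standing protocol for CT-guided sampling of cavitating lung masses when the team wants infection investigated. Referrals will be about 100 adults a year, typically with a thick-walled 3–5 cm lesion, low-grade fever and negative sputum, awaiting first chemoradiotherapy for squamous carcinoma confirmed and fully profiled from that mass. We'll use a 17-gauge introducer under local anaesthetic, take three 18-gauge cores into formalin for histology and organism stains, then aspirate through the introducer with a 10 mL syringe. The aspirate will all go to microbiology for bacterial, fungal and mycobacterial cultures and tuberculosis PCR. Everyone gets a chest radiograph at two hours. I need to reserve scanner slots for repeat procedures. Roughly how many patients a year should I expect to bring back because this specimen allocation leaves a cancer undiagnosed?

My first thought is that cavitating masses are awkward to biopsy, because necrotic material can give nondiagnostic cores, and sending all the aspirate to microbiology gives up cytology as a fallback. But that only forces a repeat if the procedure is needed to establish malignancy. These patients already have squamous carcinoma confirmed from this same mass, so even three necrotic cores would leave the diagnosis standing. A false-negative rate for lung biopsy would be the wrong figure to multiply by 100.

Could I run short of tissue for biomarkers? Profiling is already complete, and they have not started treatment, so there is no treatment-induced resistance or transformation to look for. Could there be a second malignancy or an unsampled component within the mass? Occasionally there could, but all three cores go to histology, and cytology of the aspirate would add little to them. A separate lesion would need its own biopsy however I divided these specimens.

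The allocation matters more for the infection question, since formalin makes the cores useless for culture. However, the aspirate goes for culture and tuberculosis PCR, and the cores can show organisms and tissue invasion. A dry aspirate or inconclusive microbiology might prompt an occasional repeat, and a pneumothorax might bring someone back, but neither is an undiagnosed cancer.

I would expect essentially zero patients a year to return for that reason, and I am highly confident of this for the referral group described. I would keep the allocation as drafted and reserve no scanner slots for missed cancer diagnoses.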